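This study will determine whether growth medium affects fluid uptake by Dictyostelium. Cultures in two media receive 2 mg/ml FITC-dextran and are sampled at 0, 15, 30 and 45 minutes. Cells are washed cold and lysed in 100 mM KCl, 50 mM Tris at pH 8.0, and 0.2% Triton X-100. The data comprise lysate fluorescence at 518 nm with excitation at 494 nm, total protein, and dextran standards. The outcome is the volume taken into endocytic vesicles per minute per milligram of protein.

FITC fluorescence depends on the pH around the dye, so it reflects a vesicle's acidity only while that vesicle retains its protons. When Dictyostelium vesicles are isolated intact, monovalent ions above approximately 25 mM can cause aggregation and a loss of acidity that ATP may not reverse. Such work calls for low-salt HEPES/Tris with about 210 mM sucrose. Support for that limit is mixed, and anyone measuring vesicle pH should test it locally by varying salt at fixed osmolarity.

In this study, the lysis buffer contains Triton X-100. The detergent dissolves the vesicle membranes and releases all the dye into one buffered solution. There is no gradient to preserve, and the signal measures the amount of dextran. The KCl buffer will therefore be retained, and the standard analysis will apply.

1. Fit fluorescence against dextran concentration using standards made in the same lysis buffer. Dilute and reread any sample above the linear range.
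2. Subtract each culture's zero-minute reading from its later readings to remove autofluorescence and dye carried through the washes.
3. Divide the corrected signal by the standard curve's slope, then multiply by lysate volume and any dilution factor to obtain dextran mass.
4. Divide that mass in micrograms by the feeding concentration, 2 µg/µl, to obtain microlitres of fluid taken up.
5. Divide each volume by the sample's protein content in milligrams, measured with a detergent-compatible assay.
6. Plot normalized volume against time for each culture and fit a slope over the linear portion. Inspect the last time point for flattening, since release of ingested dextran would lower the apparent rate.
7. Compare slopes between media, using independent cultures as replicates and pairing those run on the same day.
8. Report each medium's mean uptake rate and the difference between them, with a 95% confidence interval.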